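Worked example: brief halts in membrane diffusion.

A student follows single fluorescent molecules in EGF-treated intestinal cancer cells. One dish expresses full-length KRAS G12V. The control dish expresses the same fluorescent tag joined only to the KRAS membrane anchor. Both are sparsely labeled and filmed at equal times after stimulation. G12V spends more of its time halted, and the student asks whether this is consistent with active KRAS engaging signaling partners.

An inactive control can mislead when it still binds a slow partner. Dominant-negative KRAS S17N, for example, holds on to the activator SOS1. Following EGF treatment, SOS1 spends about twice as much time halted as BRAF, which probably accounts for S17N sometimes surpassing constitutively active mutants.

Here the control consists of the membrane anchor alone. It lacks the GTPase domain through which KRAS binds SOS1 and effectors, so it cannot be held in that way. The ordinary reading stands, and the extra halting is consistent with partner engagement by active KRAS.

The student should quantify it as usual. With 33 ms frames, suitable starting settings are tracks of ten or more frames and halts lasting at least five frames within a 50 nm radius, provided localization precision supports them. Halted time is divided by tracked time for each construct and reported alongside event frequency and zone size.

Laboratories have not all seen the same relationship between halting and signaling. A GTP-loading pull-down and two-color imaging with BRAF will check the interpretation in these cells.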